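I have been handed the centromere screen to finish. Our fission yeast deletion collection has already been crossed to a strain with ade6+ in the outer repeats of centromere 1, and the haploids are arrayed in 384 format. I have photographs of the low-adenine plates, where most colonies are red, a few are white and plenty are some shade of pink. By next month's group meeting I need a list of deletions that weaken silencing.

What matters most is that I pick the list by growth on medium with no adenine. The photographs would find strong mutants about equally well, but I should expect intermediate growers to be roughly four times richer in known silencing genes than pink colonies.

I will pin quadruplicates on PMG lacking adenine, with wild type, clr4Δ and sir2Δ, plus a supplemented plate to expose sick strains. After about five days at 32°C, once sir2Δ separates from wild type, I will score size as 1 (strong), 2 (intermediate), 3 (slightly above wild type) or 4 (wild type). Every 1 and 2 goes on my list, even if it is red. Pinkness alone earns no place.

The evidence for this cutoff is narrow, so I will calculate the fraction of known genes in each class of both readouts, check that mild ones are included, and extend the list if they keep appearing. Then I will verify deletions by PCR and look for at least doubled native centromeric transcripts by RT-qPCR.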